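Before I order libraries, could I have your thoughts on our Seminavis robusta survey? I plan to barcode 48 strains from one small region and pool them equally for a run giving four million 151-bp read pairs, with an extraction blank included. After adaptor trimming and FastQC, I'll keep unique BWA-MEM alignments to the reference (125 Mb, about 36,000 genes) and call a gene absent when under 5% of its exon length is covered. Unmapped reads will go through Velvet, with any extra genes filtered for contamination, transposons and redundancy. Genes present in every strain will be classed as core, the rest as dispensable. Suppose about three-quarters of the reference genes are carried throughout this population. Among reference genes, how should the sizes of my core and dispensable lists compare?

An absence call responds only to whether reads land on a gene's exons, so a missing gene and an unsampled gene look alike. Four million pairs at 302 bases give about 1.2 Gb. Divided among 48 strains, that is 25 Mb each, or 0.2-fold coverage before any losses to trimming, bacterial DNA or mapping. At best, about 18% of bases will be covered in each strain.

That average exceeds the 5% threshold, but coverage arrives in discrete fragments, about one pair per 1.5 kb. A gene with roughly 1.5 kb of exons expects little more than one pair and will receive none about 30% of the time. Core status requires detection in all 48 strains, and 0.7 raised to the 48th power is below one in ten million. Retaining even 95% of true core genes would require a miss rate near 0.1% per strain. Only unusually long genes have a reasonable chance here.

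Keeping only unique alignments can also hide recent paralogs, though that is secondary to the sampling loss. The extraction blank reveals neither problem. Most tellingly, if every strain carried every gene, the survey would still label nearly all of them dispensable.

The dispensable list will therefore dwarf the core list, holding nearly all 36,000 reference genes, instead of the true split of about 27,000 core to 9,000 dispensable. Velvet will also recover little strain-specific diatom sequence at this depth. Before ordering, the plan should be raised to roughly 10-fold coverage per strain, which means about 200 million pairs in total, plus an allowance for contamination and mapping losses. The present run would cover only one strain at that depth, but could serve to check library balance and bacterial content.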